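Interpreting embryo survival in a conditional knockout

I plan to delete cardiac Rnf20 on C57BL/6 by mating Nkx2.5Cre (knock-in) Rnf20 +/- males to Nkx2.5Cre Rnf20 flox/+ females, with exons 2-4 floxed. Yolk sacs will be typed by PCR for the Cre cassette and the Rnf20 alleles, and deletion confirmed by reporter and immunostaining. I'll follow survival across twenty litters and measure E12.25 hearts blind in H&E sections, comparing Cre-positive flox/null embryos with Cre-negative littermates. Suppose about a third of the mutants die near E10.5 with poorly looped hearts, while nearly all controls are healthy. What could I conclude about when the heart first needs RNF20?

Consider what each embryo inherits. The Cre knock-in disrupts Nkx2.5, and both parents carry it, so a quarter of conceptuses get two Cre alleles, half get one and a quarter get none. One in three Cre-positive embryos therefore has no functional Nkx2.5, yet a PCR for the cassette scores it like any other carrier.

That embryo forms a heart tube, which starts beating but fails to loop properly. As its demand for circulation rises, it falls behind and dies around E9.5 to E10.5, whatever its Rnf20 genotype. The reporter and immunostaining would still confirm deletion, while your Cre-negative controls could never suffer this fate. The expected fraction, timing and appearance all match your supposed result.

Could a single Cre copy also do harm? An embryo with one working Nkx2.5 allele normally loops its heart and survives, so this would not explain losing a third. It can have subtler septal defects, however, which matters for your E12.25 measurements.

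You could not conclude that the heart needs RNF20 by E10.5, because those deaths are most likely Nkx2.5 nulls. Retype the yolk sacs for the wild-type Nkx2.5 allele. I expect the dead embryos to lack it, and about a third of Cre-positive Rnf20 +/+ littermates to die in the same way. Better still, cross Nkx2.5Cre/+ Rnf20 +/- males to Cre-negative flox/flox females, using Cre-positive flox/+ littermates as controls. The earliest defect specific to single-copy Cre flox/null embryos would then show the latest stage by which RNF20 is needed, allowing for the time existing protein takes to disappear.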